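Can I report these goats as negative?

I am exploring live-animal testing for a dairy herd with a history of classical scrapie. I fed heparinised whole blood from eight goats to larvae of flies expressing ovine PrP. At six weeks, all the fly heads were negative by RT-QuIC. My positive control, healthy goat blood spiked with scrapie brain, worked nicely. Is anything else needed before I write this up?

**Best answer:** Those results cannot clear the goats. Your spike shows that you can detect brain-derived prions. Blood from an infected animal can harm PrP flies without producing detectable seeding, and another fly passage is unlikely to rescue the RT-QuIC.

Start again with blood from a confirmed infected goat, uninfected blood and buffer as controls, matching heparin and storage. Give third-instar larvae 250 microlitres of a 1:100 dilution in buffered saline, using PrP and driver-matched non-PrP flies.

Keep adults on clean food at 25 °C. For each treatment, follow climbing in three groups of 15 mated females of equal age. Score (N + top − bottom)/(2N), with N the total and the other terms the counts in fixed zones at a set time after tapping down. Compare per-vial slopes over age. Also log deaths three times weekly for a log-rank test.

Significantly steeper decline than with uninfected blood, confined to PrP flies, is a presumptive positive needing independent confirmation in the goat. The sparse evidence concerns sheep and deer, so establish the rule with known goats and verify it on a separate blinded set.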